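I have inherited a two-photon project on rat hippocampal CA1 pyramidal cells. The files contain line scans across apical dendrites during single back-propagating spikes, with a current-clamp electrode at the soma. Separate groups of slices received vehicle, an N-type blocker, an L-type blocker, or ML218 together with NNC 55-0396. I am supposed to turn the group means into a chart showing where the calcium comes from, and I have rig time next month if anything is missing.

My first impulse is to calculate 1 − drug/vehicle, but that assumes the dendrites saw the same spike in every group. Neither two-photon scanning nor separate groups ensures this, and the somatic electrode cannot settle it.

In proximal dendrites of mouse layer-5 cells, that T-type pair can reduce spike height, which should recruit fewer channels of other types. N-type block can remove BK potassium channel activation and broaden the spike enough to increase calcium. Results elsewhere are inconsistent, so I must find out what happens in rat CA1 myself.

First, I need faster calcium recordings before and after each drug. I will use 2 mM Cal-520FF at about 20 kHz, borrowing a fast camera if necessary. Fitting ΔF/F with a product of sigmoids and differentiating will estimate the current's timing.

The essential addition is voltage at the same distance, with identical drug delivery. Separate cells will do. I will load JPW1114 for 30 minutes, repatch without dye, acquire at 20 kHz, correct bleaching and average about four trials. Given the noise, I should allow 8–10 cells per treatment.

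I will compare heights, then align peaks and subtract control from drug. Differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak must stand out from prestimulus noise. Broadening in the first window, before the calcium current peaks, would suggest tight BK coupling.

If I see that, or increased calcium, I will apply 1 μM iberiotoxin and then the blocker, calculating 1 − (signal with both)/(signal with iberiotoxin). An increase that becomes a decrease supports coupling, while similar reductions with and without iberiotoxin suggest little BK distortion. This number applies to the broadened spike.

If a drug lowers the spike, I will report both reductions, leave its channel's share open, and try a chemically unrelated compound.

Only selective blockers that preserve the local spike can give me shares. For now, my chart will show unranked drug-sensitive fractions, with a note that spike changes may contribute.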